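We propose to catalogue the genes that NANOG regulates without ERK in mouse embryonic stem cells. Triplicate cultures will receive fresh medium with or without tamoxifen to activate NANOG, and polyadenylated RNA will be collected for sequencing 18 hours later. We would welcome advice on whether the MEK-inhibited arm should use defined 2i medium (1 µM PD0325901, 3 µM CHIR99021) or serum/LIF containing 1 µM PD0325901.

Review. Every entry in this catalogue will rest on a response surviving the removal of an input. Removals are often incomplete, and responses fed by the remainder then pass as independent. In speech research, software set to erase vowel variation from a speaker's headphones can leave much of it in, so unchanged corrections don't show that hearing is irrelevant.

The equivalent of the headphone signal here is the ERK activity that cells actually experience. CHIR can bring phosphorylated ERK back from around 8 hours despite PD, whether or not NANOG is activated. In 2i, over half of your incubation could therefore include signalling, padding the list with ERK-dependent genes.

I recommend PD alone in serum/LIF. It can maintain suppression for 24 hours and abolish Nanog autorepression that persists in 2i, although other targets may behave differently. Allow two passages for adaptation. Since the rebound is not a consistent finding across laboratories, blot phosphorylated and total ERK in both media at 1, 4, 8, 12, 16 and 18 hours, and make the libraries only once suppression is confirmed up to harvest.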